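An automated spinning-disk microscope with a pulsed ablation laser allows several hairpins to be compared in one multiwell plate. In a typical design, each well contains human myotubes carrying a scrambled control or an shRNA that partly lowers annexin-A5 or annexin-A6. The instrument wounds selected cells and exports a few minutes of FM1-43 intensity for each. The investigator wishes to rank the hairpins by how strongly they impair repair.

Automatic thresholds can distort this ranking, because partial silencing may leave roughly half the curves without a clear verdict. Rank by cell loss instead. Use wells with gridded glass bottoms, and deliver hairpins about eight hours into differentiation, as annexin depletion beforehand can prevent fusion. Image every target at its grid position before ablation and one hour afterward. Divide the number gone by the total wounded, including those with ambiguous curves. This approach has a mixed record across laboratories, so verify for each hairpin that unwounded cells remain attached and retained cells are alive.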